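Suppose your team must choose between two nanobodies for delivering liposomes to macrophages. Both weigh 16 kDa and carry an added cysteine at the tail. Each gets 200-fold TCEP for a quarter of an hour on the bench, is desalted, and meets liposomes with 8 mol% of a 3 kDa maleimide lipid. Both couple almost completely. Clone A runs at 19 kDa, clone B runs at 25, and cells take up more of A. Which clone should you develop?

Before you rank them, ask whether you made comparable particles. Divide the mass each protein gained by the mass of one lipid. A gained three kilodaltons, so it has one anchor. B gained nine, which suggests three. Where would two extra thiols come from? They would come from the disulfide in its core. Burial does not guarantee protection from TCEP, and stability differs between clones. You might be about to discard a good binder because of how you attached it.

So remake both. Give them five minutes of TCEP at room temperature, or fifteen on ice, and desalt at once. Drop the maleimide lipid to four mole percent and make up the difference with methoxy-PEG-lipid. Quench, and before dialysis run each beside its free protein and the original preparation. You want most of the conjugate at nineteen, with very little protein left at sixteen.

Now repeat the uptake at matched ligand loading, adding receptor-negative cells and free nanobody competition. B may still lose, since a gel only suggests the anchor count and cannot show that binding suffered. But this time you have a fair basis for choosing.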